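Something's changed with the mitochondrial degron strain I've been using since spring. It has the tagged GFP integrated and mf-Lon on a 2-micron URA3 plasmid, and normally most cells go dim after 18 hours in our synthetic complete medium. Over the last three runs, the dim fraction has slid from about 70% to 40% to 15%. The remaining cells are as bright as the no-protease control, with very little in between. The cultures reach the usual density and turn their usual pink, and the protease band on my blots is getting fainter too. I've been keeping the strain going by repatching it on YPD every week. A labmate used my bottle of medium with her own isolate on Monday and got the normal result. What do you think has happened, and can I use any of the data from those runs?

Your strain has almost certainly been losing the mf-Lon plasmid. Neither YPD nor complete SC selects for URA3, so plasmid-free cells accumulate with each repatch. They keep the integrated GFP and stay fully bright, which explains both the two distinct populations and the fading protease band. Your labmate's result clears the medium, and the pink colour shows that the cultures still reach the adenine depletion that induces degradation.

1. To confirm it, spread about 200 cells from the current patch on YPD, then replica-plate to SC without uracil. I'd expect only a minority to grow, roughly in line with your dim fraction.
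2. Meanwhile, streak your earliest frozen stock on SC without uracil and test three colonies. If you have no stock, retransform the GFP parent, which is safer than rescuing Ura+ cells from the old patch.
3. Leave uracil out of both precultures and experimental cultures, keeping adenine exactly as before, since dropout mixes differ. Give the no-protease control an empty URA3 vector so it can share the medium.
4. Freeze a good isolate and restreak from the freezer every few weeks. Some bright cells will remain even under selection, so integrate mf-Lon if you need a more uniform knockdown.

If nearly all the colonies turn out to be Ura+, suspect a rearranged plasmid or reduced copy number, and retransform with verified DNA.

Some of the data are usable. Westerns, mean fluorescence, growth and other bulk measurements come from changing mixtures, so don't use them as replicates or as estimates of knockdown efficiency. Single-cell measurements of the dim population can serve as supporting evidence if you state the gating and reproduce them with a fresh culture. Don't treat the bright cells as a formal control, since you haven't verified their plasmid status. I'd repeat anything destined for a figure, including the 70% run, which may already have been affected.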